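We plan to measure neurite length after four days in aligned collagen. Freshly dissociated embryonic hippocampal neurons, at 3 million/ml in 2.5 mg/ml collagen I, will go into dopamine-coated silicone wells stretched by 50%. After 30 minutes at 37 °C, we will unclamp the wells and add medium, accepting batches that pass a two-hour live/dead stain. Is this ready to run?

Notice that the material changes shape after it has solidified around something fragile. A liquid can flow past suspended objects, whereas a connected network tends to pass its deformation on to them, and any injury may take days to show.

Here the recoiling silicone compresses finished collagen, which buckles and probably transmits damaging stress to the neurons. Although they are still rounded, and most stain as live at two hours, few survive to day 3. The plan would approve batches that leave almost nothing to measure.

The release must therefore come before setting, when the same stretch preserves survival and aligns the gel. Load the mixture ice-cold, hold for about five minutes at room temperature, and unclamp as short fibrils first appear. Only then incubate for 30 minutes at 37 °C and add medium. Accept batches on day 3 survival against an unstretched control.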